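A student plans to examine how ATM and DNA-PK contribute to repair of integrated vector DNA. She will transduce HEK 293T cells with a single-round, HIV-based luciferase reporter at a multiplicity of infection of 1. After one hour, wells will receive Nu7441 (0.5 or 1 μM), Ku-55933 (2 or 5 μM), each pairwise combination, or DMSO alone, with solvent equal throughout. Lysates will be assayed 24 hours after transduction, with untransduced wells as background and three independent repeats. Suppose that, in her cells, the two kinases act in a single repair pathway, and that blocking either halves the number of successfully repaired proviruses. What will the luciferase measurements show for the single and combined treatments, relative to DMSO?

I start from the idea that luciferase output roughly tracks the number of repaired, expressing proviruses. If the kinases act in one pathway, blocking either disables that route, and blocking the second has little left to remove. If her result proved misleading despite clean backgrounds and matched solvent, what could those controls have missed?

Toxicity is one candidate, because neither control reveals whether treated wells contain fewer healthy cells. To mimic the whole effect, the drugs would have to remove about half the cells or their expression capacity within 23 hours. These are ordinary working concentrations, and 293T cells generally tolerate them for a day without an added DNA-damaging agent. Roughly one integration per cell is a small burden. Slight slowing of growth in the highest combination is plausible, but a twofold loss is unlikely. Normalising to lysate protein would show it.

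Another candidate is luciferase from unintegrated vector DNA, which untransduced wells also cannot reveal. If it supplied half the signal, a true halving would read as 75% of control. However, unintegrated HIV DNA is generally expressed much less efficiently than a provirus, so I'd expect only a modest upward shift at 24 hours.

Finally, the lower doses might inhibit incompletely. Two partial blocks of one pathway can add together, which could be mistaken for independent action. That could affect the low-dose pairs, but they should only approach the level of a full single block. The higher doses should inhibit substantially and provide the better comparison.

I therefore expect each inhibitor at an effective dose to give about 50% of the background-subtracted DMSO signal, with lower doses possibly giving somewhat more. The combinations should also level off near 50%, rather than falling to the 25% expected from two independent halvings.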